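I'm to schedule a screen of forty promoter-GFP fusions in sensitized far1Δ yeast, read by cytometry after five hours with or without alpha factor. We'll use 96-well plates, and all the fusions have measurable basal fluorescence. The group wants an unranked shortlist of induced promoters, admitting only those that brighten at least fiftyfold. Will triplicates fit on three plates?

The well count depends on whether raw ratios will do, since I'm treating the very cells that manufacture my signal. A perturbation can move a marker independently of the event it marks. Certain mutant worms enter meiosis yet, for unknown reasons, fail to stain for a standard meiotic protein.

My version is that pheromone lifts GFP per cell roughly three- to fourfold from any promoter, rising with dose and requiring Ste12. To believe a modest hit, I'd need side-scatter normalization and constitutive promoters.

But our cutoff is fiftyfold. Dividing by four still leaves about twelvefold, so anything admitted is induced, and nobody wants its exact strength. Raw ratios will do. Forty fusions, two conditions and three replicates take 240 wells, leaving 48 for the usual reporter-free blanks. I'll book three plates.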